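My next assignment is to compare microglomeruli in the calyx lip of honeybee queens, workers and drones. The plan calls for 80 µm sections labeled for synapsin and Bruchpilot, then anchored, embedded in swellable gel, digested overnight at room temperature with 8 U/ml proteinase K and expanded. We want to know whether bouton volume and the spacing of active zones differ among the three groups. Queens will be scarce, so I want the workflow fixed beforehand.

A hasty result could show boutons too small and active zones too far apart, simply because faint edges and puncta fell below threshold. Expanded specimens are generally dimmer than conventional ones. If one group happens to label more weakly, I could mistake that for a difference in architecture.

My instinct would be to stain once, assuming that little remains to bind after proteinase K. Yet running both antibodies again after digestion improves the signal. The support is only anecdotal, and I can't say which of my two markers will gain, so I will plan on the repeat and try it on one worker brain before touching a queen.

The first staining stays, since I can't count on staining after digestion alone being enough. I will stain, anchor, gel and digest as planned. Then, before expanding, I will wash the gels and repeat the original incubations at 4 °C: two days in synapsin 3c11 at 1:50 and Bruchpilot antibody at 1:500, followed by washes and two days in secondaries at 1:250. That means four extra days and a second batch of antibodies.

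The worker brain must supply four gels. One gets only the first staining, one gets secondaries again, and one gets the full repeat. The fourth gets secondaries in both rounds and never any primary, which will show whether they stick nonspecifically.

I will image the lip in all four with the same settings and at the same depth. Linear expansion can run from a little over twofold to about four and a half fold, so I need each gel's own factor. Multiplying background-subtracted mean intensity by that factor cubed will roughly correct for dilution.

Success means brighter boutons and puncta while the control remains dark. If the full repeat is best, all three groups get it. If secondaries alone match it, I drop the second primary incubation. If specific signal doesn't rise, every bee gets the single staining.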